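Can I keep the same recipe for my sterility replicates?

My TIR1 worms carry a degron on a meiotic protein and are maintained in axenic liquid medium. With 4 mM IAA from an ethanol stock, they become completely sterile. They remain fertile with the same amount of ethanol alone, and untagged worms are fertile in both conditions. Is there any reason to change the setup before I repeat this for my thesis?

Accepted answer: No, carry on with it. This dose raises a feeding concern when worms depend on E. coli growing on the treated agar. There, IAA or NAA from ethanol can leave a thinner lawn than K-NAA from water, and hunger can masquerade as depletion. Your medium is axenic, so the food supply involves no bacterial growth for auxin to suppress.

You also have a strong effect that needs both the tag and IAA. Repeat it in independent cultures, retain the matched ethanol and untagged groups, and report the auxin, solvent and concentration.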